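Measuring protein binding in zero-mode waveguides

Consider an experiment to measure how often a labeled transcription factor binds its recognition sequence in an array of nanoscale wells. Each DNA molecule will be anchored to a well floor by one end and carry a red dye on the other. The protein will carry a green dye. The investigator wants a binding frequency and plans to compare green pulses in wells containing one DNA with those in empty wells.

Such data arise because only a tiny volume near each well floor is illuminated. Freely diffusing proteins cross it quickly, while a protein held there gives a sustained pulse. The red signal identifies wells containing DNA, but a green pulse does not reveal what is holding the protein.

Empty wells measure sticking to floors and walls. They cannot measure sticking to the red dye, which enters a well along with the DNA. Any protein held by that dye is therefore scored as DNA binding. Such attraction appears to occur between Atto633 on DNA and human TFIID labeled with Atto565-Tris-NTA, on polystyrene-coated glass. Its reach to other labels, proteins and surfaces, including waveguides, is not established, so the following comparison comes first.

1. Design the labeled PCR primer with a restriction site that occurs only once in the template. Put the anchor on the other primer, so cutting frees the dye and leaves the recognition sequence tethered. Removing about ten nucleotides with NdeI takes off roughly 95% of the dye in the glass-chamber assay.
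2. Prepare control DNA with a mutated recognition sequence and the same dye. Pulses on this control are not decisive by themselves, since they could reflect either the dye or real binding to mutated DNA.
3. Load the control into two matched arrays and record which wells contain one DNA.
4. Digest one array and treat the other identically without enzyme. Wash both, and confirm the loss of red signal in the digested array.
5. Add the same labeled protein at equal concentration for equal time, and count pulses in the recorded wells.

Clearly more binding in the mock-digested array indicates that the labeled end contributes false events. When the arrays behave alike, it is reasonable to leave the dye in place. When the dye-bearing array binds more, run the real experiment by mapping the wells, digesting, washing and then adding protein.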